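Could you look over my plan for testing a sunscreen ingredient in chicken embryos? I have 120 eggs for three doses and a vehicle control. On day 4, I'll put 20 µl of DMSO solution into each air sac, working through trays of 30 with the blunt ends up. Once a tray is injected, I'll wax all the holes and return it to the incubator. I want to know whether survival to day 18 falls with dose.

Waxing only after the thirtieth injection means that your first egg stands upright while you dose 29 others. Hands-on experience is that early chick embryos die more often when they stay that way after DMSO enters the air sac, and a few minutes is enough. Your vehicle controls are exposed too, and a slower tray could look like a more toxic dose.

Incubate the eggs horizontally, with turning, from the outset. On day 4, set out melted paraffin and a rack that holds eggs on their sides. Lift one egg, hold it blunt end up, deposit the 20 µl on the inner shell membrane, seal it and lay it down immediately. Only then take the next. Mix the order of the four groups, and continue horizontal incubation with turning.

Expect about nine in ten initially healthy controls to reach day 18. This routine has worked in use, although it hasn't been compared directly with waiting, so nobody can give you a safe delay. Replace the tray-wide waxing step with sealing as you go.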